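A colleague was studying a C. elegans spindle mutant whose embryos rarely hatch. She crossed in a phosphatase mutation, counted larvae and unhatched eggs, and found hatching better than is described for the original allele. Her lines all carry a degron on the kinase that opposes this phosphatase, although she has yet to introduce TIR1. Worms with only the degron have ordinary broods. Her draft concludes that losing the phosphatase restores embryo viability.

The kinase allele could be doing the rescuing. Degrons can cut abundance around tenfold with no TIR1 present, sparing normal embryos while changing the fate of spindle mutants. Neither ordinary broods nor a common background excludes this.

She should compare kinase levels in tagged and untagged embryos of equal age, using an antibody against the kinase. She should then count hatching for wild type, both singles and the double in each background. If the degron improves the spindle mutant's hatching, it is itself a suppressor. Her conclusion stands if untagged doubles hatch better than untagged spindle mutants.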